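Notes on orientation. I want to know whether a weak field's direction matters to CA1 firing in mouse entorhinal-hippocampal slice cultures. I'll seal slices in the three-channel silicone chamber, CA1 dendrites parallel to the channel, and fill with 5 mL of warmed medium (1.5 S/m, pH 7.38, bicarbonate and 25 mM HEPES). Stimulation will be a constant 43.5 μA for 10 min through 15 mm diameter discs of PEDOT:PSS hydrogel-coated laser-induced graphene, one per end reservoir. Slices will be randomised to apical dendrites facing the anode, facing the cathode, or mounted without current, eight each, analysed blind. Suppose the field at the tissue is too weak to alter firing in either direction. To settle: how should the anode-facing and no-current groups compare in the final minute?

With the field assumed ineffective, the groups could still differ if passing current changed the medium. Conventional stimulation practice grew up around metal electrodes and brief pulses, and relies on each pulse fitting within a small surface capacitance. Sustained direct current quickly exhausts that and drives reactions, so the question is whether your discs can store ten minutes' worth.

You will pass about 26 mC through 1.77 cm² per disc, or 15 mC/cm². That would overwhelm smooth metal, but PEDOT:PSS hydrogel charges throughout its volume, and the graphene beneath is porous. At a rough capacitance of tens of mF/cm², each electrode would shift by some hundreds of millivolts, so much or all of the charge should be stored reversibly.

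Even if every electron drove electrolysis, you would generate only 0.27 μmol of acid at one end and of base at the other, against 125 μmol of HEPES plus bicarbonate. That is roughly a hundredth of a pH unit averaged over a reservoir. Some peroxide could form at the cathode, but small solutes diffuse only about a millimetre in ten minutes, so little should reach a slice in a sealed channel without flow. Electrode chemistry is therefore unlikely to affect firing.

The anode-facing and no-current groups should show essentially the same firing in the final minute. Both may drift from baseline after mounting, but with equal time in the chamber they should drift alike.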